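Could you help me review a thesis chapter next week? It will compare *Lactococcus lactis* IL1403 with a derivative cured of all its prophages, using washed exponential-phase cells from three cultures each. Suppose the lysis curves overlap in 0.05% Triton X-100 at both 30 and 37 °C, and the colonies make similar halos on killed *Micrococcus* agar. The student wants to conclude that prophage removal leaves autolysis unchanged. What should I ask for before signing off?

Ask for curves in detergent-free buffer at 37 °C. Prophage-free IL1403 lyses faster than its parent there, yet the two look alike in Triton at either temperature and on halo plates. The chapter's assays would all miss that difference. Simply omitting Triton at 30 °C won't do, since both strains then lyse weakly.

I would send the student this plan:

1. Grow three or more independent cultures per strain in M17 with 0.5% glucose to OD600 0.6.
2. Pellet at 5,000 × g for 15 minutes at 4 °C and wash once in 50 mM potassium phosphate, pH 7.0.
3. Resuspend in that buffer to OD600 0.7, with and without 0.05% Triton.
4. Read every 15 minutes at 30 and 37 °C.
5. Plot 100 × (1 − ODt/OD0) from blank-corrected values, comparing strains within each condition against the spread among cultures.

If time allows only one condition, choose plain buffer at 37 °C. Have the student rewrite the conclusion around those curves, naming the buffer and temperature for each claim.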